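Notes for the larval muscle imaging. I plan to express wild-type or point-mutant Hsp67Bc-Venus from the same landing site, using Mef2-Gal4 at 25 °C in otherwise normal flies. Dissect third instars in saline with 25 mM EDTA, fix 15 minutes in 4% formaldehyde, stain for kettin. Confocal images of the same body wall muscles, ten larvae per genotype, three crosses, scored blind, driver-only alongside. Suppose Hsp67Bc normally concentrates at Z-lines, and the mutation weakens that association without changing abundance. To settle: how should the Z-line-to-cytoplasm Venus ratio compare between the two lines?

Both fusions come from the same landing site and driver, with equal abundance and the same fluorophore. Each then divides between Z-lines and cytoplasm, so protein that fails to bind both lowers the numerator and adds to the denominator.

One diversion is into mixed oligomers, since small heat shock proteins associate and endogenous Hsp67Bc could carry mutant subunits to Z-lines. Erasing the difference would require enough native protein to rescue most of the mutant, which is unlikely against strong Mef2-Gal4 expression. Overexpression could also fill Z-line sites and leave a large free pool. That would compress both ratios, but would hide weaker binding only if even the mutant still saturated the sites, and nothing given suggests that.

During dissection, EDTA chelates divalent cations and limits contraction. It acts mainly outside intact fibres, so soluble Venus fusion should remain inside until formaldehyde crosslinks it. Torn fibres could leak their free pool and give falsely high ratios, but these are recognisable and can be excluded. Fifteen minutes of fixation should retain most protein in such thin muscles and preserve Venus fluorescence. Finally, kettin locates the Z-lines independently of Venus, so faint mutant bands will still be measured.

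The Z-line-to-cytoplasm ratio should therefore be lower in the mutant line. After subtraction of the driver-only background, wild type should lie above one, while the mutant should lie closer to one, with fainter bands and more diffuse signal. The size of the drop depends on how much binding remains.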